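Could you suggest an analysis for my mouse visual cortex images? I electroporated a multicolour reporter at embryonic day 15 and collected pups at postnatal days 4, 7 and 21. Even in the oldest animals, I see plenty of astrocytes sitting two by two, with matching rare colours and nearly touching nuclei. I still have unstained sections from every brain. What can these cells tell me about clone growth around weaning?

A quick reading would call those pairs newborn and greatly overstate growth at weaning. Sisters disperse less with age, and many apparently stay together. Expect around 20% of labelled astrocytes to be paired at each of your ages, although hardly any divide by day 21.

For each mouse, report the percentage with a sister less than one nuclear diameter away in three dimensions, and describe this as spatial arrangement. Then stain your remaining sections for Ki67. Any claim of continuing proliferation should rest on the Ki67-positive fraction of labelled astrocytes.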